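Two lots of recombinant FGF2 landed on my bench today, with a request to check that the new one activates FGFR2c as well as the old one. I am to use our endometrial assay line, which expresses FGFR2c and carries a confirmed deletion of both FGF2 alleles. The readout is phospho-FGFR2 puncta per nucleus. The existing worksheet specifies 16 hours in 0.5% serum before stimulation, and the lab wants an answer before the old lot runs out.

I will starve the cells as the worksheet says. Starvation causes trouble when the question is whether cells activate themselves, because it can lower their own FGF2 and conceal a loop while the positive control looks fine. For that question I would work in 10% serum, starve a parallel set, and measure ligand in each. Reports vary with cell type and the evidence is sparse, so any FGF2-producing line would need that check.

These cells have no FGF2 gene, however, so there is no production to suppress. The ligand I care about comes out of a tube, and a quiet baseline makes it easier to measure. A full-serum arm and FGF2 staining would add nothing to this comparison.

First, I will seed all wells from one suspension and grow them in 10% serum for about two days, until they are 60–70% confluent. Then I will wash them and change to 0.5% for 16 hours.

Next, I will prepare identical dilution series of the two lots, extending well below and above 10 ng/mL. A single saturating dose could make a weak lot look normal. Every well gets 5 µg/mL heparan sulfate, and stimulation lasts 30 minutes. My controls are vehicle, 300 nM infigratinib alone, and each lot at 10 ng/mL with inhibitor, with solvent matched across wells.

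After that, I will fix for 30 minutes in 4% paraformaldehyde and carry out proximity ligation for FGFR2 and phospho-FGFR, with single-antibody wells to define background. All images will use the same settings.

Finally, I will plot puncta per nucleus against concentration and compare the half-maximal concentrations and plateaus, repeating on separate days with fresh dilutions. If the curves agree within our normal assay variation and the inhibitor blocks both responses, I will release the new lot.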